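Ultrafiltration is meant to collect the small peptides in wound fluid while holding back large proteins. With urea as the only additive, however, many peptides never arrive, probably because they cling to the proteins or membrane. The fluid appears simpler than it is.

Frame removal is meant to clean up brain scans. Yet people lose different numbers of frames, and this can bias estimates of communication between regions even when motion in the surviving frames looks harmless. In both procedures, inspecting the output cannot reveal what was excluded.

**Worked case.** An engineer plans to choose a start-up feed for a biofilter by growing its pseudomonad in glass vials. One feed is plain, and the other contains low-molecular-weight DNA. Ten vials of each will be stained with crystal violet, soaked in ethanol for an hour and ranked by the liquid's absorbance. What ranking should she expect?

Her ranking also rests on a collected portion, so it is fair only if collection is equally efficient. The eluate is her filtrate, and dye left on the wall, like the deleted frames, varies between the subjects compared. Such DNA increases that residue in some pseudomonad biofilms, so she may see a tie and reject the feed that gives heavier staining.

Matching ethanol readings do not establish matching amounts of bound dye. Before choosing, she should drain all twenty vials, add 10% acetic acid at the volume used for ethanol, and elute for another hour. She should read these extracts at 570 nm against the acid and judge the feeds on both fractions.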